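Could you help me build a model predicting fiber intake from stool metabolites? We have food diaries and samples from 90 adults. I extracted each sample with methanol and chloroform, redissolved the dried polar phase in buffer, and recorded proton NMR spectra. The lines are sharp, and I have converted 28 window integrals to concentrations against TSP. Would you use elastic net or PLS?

Check the concentrations first, because either model could learn an artifact. These extracts can retain broad, donor-dependent background that inflates integrals despite sharp lines. Overlay equally scaled spectra at 1–5 ppm. If the baselines spread apart, remeasure fecal water passed through rinsed 3 kDa filters.

Alternatively, filter matched aliquots spanning the intake range. In each original spectrum, subtract from every point the minimum within ±175 Hz, then zero a signal-free region. Adjust that width to match the filtered baselines, use it throughout, and reintegrate away from water before training anything.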